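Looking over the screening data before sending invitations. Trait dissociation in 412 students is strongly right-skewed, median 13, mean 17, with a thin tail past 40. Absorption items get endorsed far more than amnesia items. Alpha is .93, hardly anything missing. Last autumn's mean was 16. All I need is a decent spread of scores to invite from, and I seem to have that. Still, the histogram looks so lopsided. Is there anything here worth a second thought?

No, this is what trait dissociation normally looks like in students. Most people report a little and a few report a lot, so the scores bunch near the floor and the tail pulls the mean above the median. Absorption is an everyday experience and amnesia is much rarer, so that difference is expected too. With alpha at .93, hardly anything missing and a mean within a point of last autumn's, I have no reason to suspect the measure or the sample.

The lopsided histogram doesn't need fixing. Transforming the scores wouldn't change anyone's rank, and the people in the tail are part of the spread I want, so they stay in, subject to the usual eligibility criteria. Even if the score becomes a predictor later, regression doesn't require it to be normally distributed.

The only practical consequence is that inviting at random would bring in mostly low scorers. I'll split the list into a few score bands and invite from each, approaching the highest band early because it has the fewest replacements. The invitations can go out.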